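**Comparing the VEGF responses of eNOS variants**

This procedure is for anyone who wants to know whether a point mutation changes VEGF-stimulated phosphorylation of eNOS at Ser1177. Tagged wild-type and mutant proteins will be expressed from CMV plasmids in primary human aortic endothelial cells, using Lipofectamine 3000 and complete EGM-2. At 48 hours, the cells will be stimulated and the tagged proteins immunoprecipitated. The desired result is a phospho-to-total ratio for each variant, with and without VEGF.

Make sure that the medium added after transfection contains 5 µM MRT67307. Your ratios require measurable tagged eNOS, and ordinary lipofection leaves these cells with very little. Sustaining the inhibitor through the first day multiplies the yield by about four or five, and the expressed eNOS still becomes phosphorylated in response to VEGF.

1. Dose wild-type, mutant and empty-vector cultures with 5 µM MRT67307 just before adding complexes. Equal exposure keeps the comparison fair.
2. Begin with 1 µg DNA per 400,000 cells, so that every construct starts at the same dose.
3. Rinse at hour 4 and **supply 5 µM inhibitor again in complete medium**. Treating only up to this point does not increase expression.
4. Wash it off at about hour 24, since extending treatment offers no benefit.
5. At hour 48, apply VEGF or vehicle, lyse with phosphatase inhibitors, and pull down the tag to enrich the introduced enzyme.
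6. Divide phospho-Ser1177 by total tagged eNOS to correct for abundance, then compare the VEGF-induced change between variants.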